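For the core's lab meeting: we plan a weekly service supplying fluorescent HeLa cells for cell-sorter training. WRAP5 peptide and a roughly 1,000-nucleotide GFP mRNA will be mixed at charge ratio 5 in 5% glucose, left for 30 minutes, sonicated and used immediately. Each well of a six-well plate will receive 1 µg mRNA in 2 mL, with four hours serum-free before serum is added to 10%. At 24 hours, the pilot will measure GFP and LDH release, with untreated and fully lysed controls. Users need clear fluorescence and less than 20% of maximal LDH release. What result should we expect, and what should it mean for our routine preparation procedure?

I'll start with the peptide dose, since an amphipathic peptide can lyse cells. One microgram of mRNA contains about 3 nmol of phosphate, so charge ratio 5 requires 15 nmol of positive charge. Taking about five charges per WRAP5, I get 3 nmol of peptide in 2 mL, or 1.5 µM, some of it bound to RNA. As I recall, that is near its tolerated range for siRNA delivery, with marked damage requiring higher concentrations. Four hours without serum is trivial for HeLa cells, and a small volume of roughly isotonic glucose adds no osmotic stress.

Is there enough message? I have about 3 pmol, or 2 × 10¹² molecules, for a few hundred thousand cells. That is millions of copies per cell, so even 0.1% functional delivery supplies thousands, enough for clear GFP from a properly capped, polyadenylated transcript. GFP matures within about an hour and persists for a day or so, making 24 hours a sensible readout.

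I could lose RNA to nucleases or sonication. However, complexation comes first, uptake starts without serum, and a condensed 1,000-nucleotide RNA is a small target for shear. Assuming ordinary brief bath sonication, I expect dispersal of aggregates to outweigh breakage. Immediate use leaves little time for them to regrow. Serum contributes background LDH, but the untreated and lysed controls share it, so it subtracts out.

What I cannot calculate is how readily the peptide releases a long RNA into the cytosol. Adequate release is my extrapolation from its behavior with other nucleic acids, but the copy number leaves considerable room, and the pilot tests it directly. A mixture of bright and negative cells would also suit sorter training.

I expect clear, probably heterogeneous fluorescence with LDH release below 20% of maximum, and I see little risk that warrants changing the preparation. I would run the pilot as written and, if it meets both criteria, adopt the same procedure weekly.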